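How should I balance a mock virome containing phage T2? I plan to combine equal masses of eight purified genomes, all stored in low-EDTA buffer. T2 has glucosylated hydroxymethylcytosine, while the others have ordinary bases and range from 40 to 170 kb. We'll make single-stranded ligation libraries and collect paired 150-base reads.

You're comparing amounts across different chemistries. A measurement that depends on recognising its target can undercount an unusual version. Genome screens, for instance, can overlook a Yersinia gene that is present, probably because the database holds too distant a version.

Your equivalent would be a DNA-binding dye under-reading T2, leading you to add too much. Qubit appears to underestimate its relative T4 about threefold, probably owing to the modification. Ligation libraries then give T4 roughly two to three and a half times its planned share. Severe dropout belongs to multiple displacement amplification.

T2 needs its own check. Remove RNA and free nucleotides, then measure all eight stocks by absorbance and dye. If T2's absorbance-to-dye ratio stands well above the rest, pool by absorbance, and keep your ligation protocol.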